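A covered target can pass for a missing one, because the probe never arrives. That links today's two readings.

Hepatitis E virus can leave some cells cloaked in membrane even without its usual wrapping protein. Antibodies cannot touch the shell beneath, so positive sera test negative until detergent removes the cloak.

In fish retinas mounted whole, clinging remnants of the eye's jelly leave underlying cells too pale to count. This probably lowers estimates of visual acuity, even though the edges look normal.

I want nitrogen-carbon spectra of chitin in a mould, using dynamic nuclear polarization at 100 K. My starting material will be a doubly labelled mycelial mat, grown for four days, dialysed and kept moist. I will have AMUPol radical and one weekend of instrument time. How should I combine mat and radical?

My probe also starts outside a dense structure, and will report only on what it gets near. The radical corresponds to antibody or stain, and the packed wall probably to membrane or jelly. I could spend the weekend seeing no chitin.

Unlike those coverings, mine cannot be discarded. Mixing alone can leave mycelium unenhanced however long I persist, but grinding in the solution gives about thirtyfold, at least in one species. I will therefore grind 5 mg for 10–15 minutes in 50 µL of 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10). Before any long run, I will check the microwave on/off ratio at 99–105 ppm, and regrind if the solvent responds but those wall peaks don't.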